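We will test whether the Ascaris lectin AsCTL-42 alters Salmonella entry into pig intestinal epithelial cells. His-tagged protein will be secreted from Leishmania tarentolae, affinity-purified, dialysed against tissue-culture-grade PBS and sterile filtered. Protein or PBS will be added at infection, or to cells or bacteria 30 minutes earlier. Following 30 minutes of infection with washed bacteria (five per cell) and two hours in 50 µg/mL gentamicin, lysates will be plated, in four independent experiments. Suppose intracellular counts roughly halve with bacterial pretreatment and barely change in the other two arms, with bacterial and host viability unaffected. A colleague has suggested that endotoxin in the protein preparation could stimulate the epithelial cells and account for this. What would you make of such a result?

An epithelial cell in the cell-pretreatment arm meets the protein preparation 30 minutes before any bacteria arrive. If endotoxin made it resistant to entry, that arm should show the strongest effect, yet it barely changes. In the bacterial-pretreatment arm, the cell sees the preparation for no longer than with simultaneous addition, which also does little. Leishmania makes no lipopolysaccharide, so contamination would have to come from reagents or handling, and every well meets Salmonella's own lipopolysaccharide anyway. Endotoxin is therefore a poor explanation for this pattern.

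A pretreated bacterium spends 30 minutes with the lectin before meeting a cell. The wait could reduce its motility or invasiveness, but the PBS control waits equally long, so that would not create the difference. The lectin, however, has time to coat the bacterium or link it to its neighbours. With simultaneous addition, entry can begin within minutes, before much of this happens, which fits the weak effect in that arm.

Clumping could also lower colony counts, because several bacteria can yield one colony. To explain the whole result as a counting error, clumps would need to enter cells and persist through gentamicin treatment, lysis and dilution, halving the colonies recovered. That is less likely than clumps simply entering poorly, particularly if unchanged viability was established by plating the treated inoculum.

The best reading is that AsCTL-42 acts on Salmonella and roughly halves its entry, as measured by gentamicin protection, with no evidence of a protective effect on the host cells. Agglutination or masking of bacterial surface structures are plausible mechanisms, and microscopy of the pretreated inoculum would help separate them. An endotoxin measurement would be reasonable documentation, but the interpretation does not depend on it.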